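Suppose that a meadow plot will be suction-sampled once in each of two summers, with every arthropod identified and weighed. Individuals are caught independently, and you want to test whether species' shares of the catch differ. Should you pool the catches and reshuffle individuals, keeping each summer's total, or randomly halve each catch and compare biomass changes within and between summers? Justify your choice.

Model answer: One option builds its reference distribution from the very samples being contrasted. Any difference preserved in such a reference is treated as chance, which does harm if that difference is the thing to be measured. Here the totals are preserved, so a uniform fall in numbers would reappear in the shuffles. Subtracting them would erase a biomass decline, and that is why studies of decline take their noise from halves of one catch.

This question, however, concerns shares alone. A uniform fall leaves shares unchanged, and the test ought to ignore it. Choose pooling. Reassign individuals many times with both totals fixed, calculate the difference in species proportions each time, and see how often it equals or exceeds the observed difference.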